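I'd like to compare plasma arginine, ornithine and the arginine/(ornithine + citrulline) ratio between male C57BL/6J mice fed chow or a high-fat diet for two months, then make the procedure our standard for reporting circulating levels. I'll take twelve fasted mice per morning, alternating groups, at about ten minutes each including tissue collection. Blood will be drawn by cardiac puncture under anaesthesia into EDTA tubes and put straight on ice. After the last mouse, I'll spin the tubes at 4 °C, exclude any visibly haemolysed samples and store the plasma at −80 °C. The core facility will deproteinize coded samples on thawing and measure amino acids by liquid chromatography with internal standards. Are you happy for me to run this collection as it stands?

Alternating the groups takes care of time of day and fasting length, and coding and internal standards cover the chromatography. But twelve mice at ten minutes each means the first tube waits nearly two hours, so what happens in it meanwhile?

Any arginase present will keep turning arginine into ornithine, lowering the top of your ratio while raising the bottom. Ice slows that considerably, though it needn't stop it, and EDTA isn't a dependable inhibitor because the enzyme holds its manganese tightly. Excluding red samples removes the worst haemolysis, but arginase also leaks from liver cells, which leaves no colour.

That matters here, because two months of high-fat feeding can make the liver fatty and leakier. Your groups would wait equally long, but the high-fat tubes could contain more enzyme. They would then show less arginine, more ornithine and a lower ratio, which looks just like a real dietary effect. Extra arginase might also lower arginine in the living mouse, and you couldn't separate the two afterwards. I don't know how large the loss on ice would be, but nothing in the plan shows it to be negligible, and you want to report these as circulating levels.

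Would spinning sooner be enough? It removes the cells, but soluble arginase stays in the plasma, survives freezing and can resume work during thawing. Internal standards added at the core can't recover arginine that has already been converted. The enzyme needs to be stopped at collection.

So I'd change the handling before you start. Spin each tube cold within a few minutes of its draw, with a second pair of hands if necessary. Then check for haemolysis and immediately deproteinize a measured volume of plasma, using the core's precipitant and internal standards, and store the supernatant at −80 °C. Make that version your standard.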